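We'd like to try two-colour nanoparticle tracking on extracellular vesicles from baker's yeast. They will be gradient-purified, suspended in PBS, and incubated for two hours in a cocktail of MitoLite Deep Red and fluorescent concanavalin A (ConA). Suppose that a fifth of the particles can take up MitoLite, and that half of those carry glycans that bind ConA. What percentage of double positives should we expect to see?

The arithmetic gives 10%, provided that each stain performs in company as it does alone. That proviso can fail when stains crowd onto one particle, however different their targets, because one may keep the other out or weaken its glow.

With vesicles from some sources, ConA added alongside MitoLite leaves hardly any MitoLite-positive particles. The reason is uncertain, and I can't promise that yeast vesicles behave alike. I suspect, though, that you would see far less than 10%, and might conclude that the dyes mark separate populations.

To find out, compare the cocktail with MitoLite followed by ConA. For the latter, give 10 µL of vesicles, at around 1 × 10¹⁰ particles/mL, 1 µL of MitoLite. Try an hour in darkness at room temperature, add 1 µL of ConA without washing, and dilute to 1 mL an hour later. Include unstained and single-stained portions of the same preparation, with matched doses and exposure times. If the suspicion is right, the MitoLite-positive share of the scatter count should collapse in the cocktail and recover at least partly with delayed ConA. Check both channels against their single stains before quoting any double-positive percentage.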